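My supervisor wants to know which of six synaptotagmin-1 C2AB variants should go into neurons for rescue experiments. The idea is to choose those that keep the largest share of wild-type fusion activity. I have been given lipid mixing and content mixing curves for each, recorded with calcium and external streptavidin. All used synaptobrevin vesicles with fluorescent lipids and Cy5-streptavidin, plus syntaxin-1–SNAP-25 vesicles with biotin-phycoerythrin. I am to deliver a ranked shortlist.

My ranking would assume that these amplitudes track fusion. Yet C2AB can look powerful with this probe placement and much weaker with the opposite one, in both readouts. Dividing by wild type need not cancel that, because a mutation might alter whatever causes the imbalance.

Before choosing, I will make the complementary pair, with fluorescent lipids and Cy5-streptavidin in the syntaxin-1–SNAP-25 vesicles and phycoerythrin in the synaptobrevin vesicles. I will verify that corresponding batches match in diameter, incorporated protein, lipid concentration and spectra. Then wild type, every variant and a control without C2AB will be measured in both pairs, on independent preparations, keeping 5 µM unlabeled streptavidin outside.

I will tabulate the pairs separately. Where they agree, calibrated signals with content mixing can support a fusion ranking. Where they diverge beyond preparation noise, I will assign no percentage of fusion activity, averaged or otherwise. If the order itself changes, these curves cannot settle the shortlist. I will also flag that soluble C2AB may not predict the membrane-anchored protein's behavior.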